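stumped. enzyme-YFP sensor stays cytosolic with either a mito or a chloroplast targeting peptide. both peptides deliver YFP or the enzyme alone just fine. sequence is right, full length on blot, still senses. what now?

Check the linker between enzyme and YFP first. Failure with two peptides that deliver each half points to a property of the combined protein, and a long flexible linker can block targeting to both organelles while leaving sensing intact, for reasons that are unclear. If yours is already short, my best bet is that the fusion folds too fast or too tightly, since both organelles need to unfold their cargo. Next likeliest is that it buries the peptide or oligomerizes. Start with the first fix if the linker is long, and otherwise build the next two in parallel.

1. Shorten a long linker to about 30 residues, keeping the same targeting peptides. That isn't a firm limit, and too short can hinder contact between the domains, so compare two or three lengths with the original.
2. Swap the domain order, keeping the targeting peptide at the N terminus. The domain directly behind the peptide strongly affects import, which is why roGFP2-Grx1 suits plant mitochondria better than Grx1-roGFP2.
3. Keep the current order and add 20 to 40 unstructured residues after the cleavage site. This exposes the peptide and lets the import motor grip before the folded domain reaches the pore. While recloning, remove the sensor's own start codon if it is still there, since initiation from it makes a cytosolic product that can pass for full length.
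4. Only if the junction is very short or rigid, loosen it with a flexible linker of 15 to 30 residues, in case the domains stabilize each other. If the enzyme forms oligomers, make the YFP monomeric with A206K.
5. If those fail, use a slower-folding YFP or a less stable enzyme homologue. Avoid superfolder variants, which could make things worse.

Screen by transient expression with an organelle marker, using targeted YFP as the positive control. Run the blot beside the untargeted sensor, because successful import should shift the precursor down to about that size. If your current band already matches the untargeted one, suspect a downstream start or premature cleavage.

For a direct test, compare import of native and urea-denatured precursor into isolated organelles. Entry only after denaturation confirms a folding block, though I'd do this only if the new constructs fail.

Recalibrate whichever version gets in, since a new linker or domain order can change the response and YFP is sensitive to the higher pH of the matrix and illuminated stroma.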